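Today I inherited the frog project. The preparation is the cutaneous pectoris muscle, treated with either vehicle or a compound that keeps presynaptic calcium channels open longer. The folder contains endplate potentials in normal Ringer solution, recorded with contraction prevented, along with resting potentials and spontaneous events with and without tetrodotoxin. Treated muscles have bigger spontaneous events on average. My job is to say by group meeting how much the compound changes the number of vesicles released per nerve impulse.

Everything depends on what I call one vesicle. The spontaneous average is tempting, but an overexcitable terminal may drop several vesicles at once, and an oversized denominator could hide the very increase I am looking for. The tetrodotoxin files will not rescue me. Spontaneous events can stay too large after the giants have gone, even in calcium-free solution, and taking a median does not cure that. I need fresh recordings in which the nerve seldom releases anything.

First I will record the mean endplate potential, V, in normal Ringer. Staying in that fiber, with no tetrodotoxin, I will step calcium down until about 80% of shocks fail. Treated and vehicle muscles each get their own titration, since I expect the compound to sustain release at lower calcium. What I am matching is the failure rate. At 80%, about 90% of responses should be single quanta if release is Poisson.

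Next I will give around 500 shocks to obtain about 100 responses. The shocks must be comfortably suprathreshold, and only events at the usual latency count. I will read q from the center of the first histogram peak beyond the failures, because the mean of the responses still contains multiples.

The low-calcium quantal content is ln(trials/failures). The number for group meeting is a different one, m = V/[q(1 − V/D)], where D is the reversal potential minus the resting potential. The bracket roughly compensates for nonlinear summation, and I can carry q between solutions only if resting potential and input resistance hold steady.

Then come the checks. Still less calcium should thin out the large responses without moving the first peak. The low-calcium mean, zeros included, divided by ln(trials/failures) should return q, and an excess would suggest nonindependent release.

The case for multivesicular minis is indirect and rests on flies, so frogs may differ. If the treated peak stays above vehicle minis, the quanta may really be larger. If treated minis match the treated peak, simple division was fine.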